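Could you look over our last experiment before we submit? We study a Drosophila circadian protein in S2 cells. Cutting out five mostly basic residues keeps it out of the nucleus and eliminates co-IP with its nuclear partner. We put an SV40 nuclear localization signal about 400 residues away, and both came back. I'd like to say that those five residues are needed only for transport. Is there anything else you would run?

Yes, because the SV40 signal might replace your basic motif in binding, even from that distance. This mechanism is untested, but your rescue cannot exclude it. Align the native motif to the four-residue classical monopartite core and change only position three, which importin tolerates best. Make an alanine mutant and a milder one, without any added signal. Confirm that they are nuclear, then repeat the co-IP beside wild type and the deletion. Lost association implicates the motif beyond transport. Retained association leaves its role open, since the other basic residues could serve both functions.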